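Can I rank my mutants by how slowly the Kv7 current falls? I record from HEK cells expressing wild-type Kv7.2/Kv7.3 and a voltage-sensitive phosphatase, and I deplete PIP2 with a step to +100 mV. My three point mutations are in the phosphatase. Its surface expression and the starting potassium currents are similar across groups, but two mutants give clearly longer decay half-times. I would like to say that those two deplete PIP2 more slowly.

Best answer: Yes, that reading is sound. Slow decay becomes treacherous when you compare mutated channels, since a channel with altered lipid exchange might resist depletion despite needing extra PIP2. Your channel is identical in every group, so its PIP2 requirement and exchange kinetics are shared, and it simply reports what the enzyme does. Measure the time to half of the starting current in each cell, compare groups with confidence intervals, and call the longer times slower depletion at +100 mV. You do not need a PIP5K rescue experiment for that conclusion.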